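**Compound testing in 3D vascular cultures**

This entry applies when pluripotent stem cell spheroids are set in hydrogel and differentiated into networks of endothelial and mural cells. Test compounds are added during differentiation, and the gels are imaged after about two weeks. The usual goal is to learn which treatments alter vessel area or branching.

Added VEGF and FGF2 influence how these networks arise more than how much grows, favoring outward sprouts over internal assembly.

1. Prepare medium with and without 50 ng/mL VEGF plus 20 ng/mL FGF2. Titrating to one sensitive dose may fail because final area barely responds.
2. Test everything in both, even when controls match, because a compound may eliminate vessels in only one.
3. Compare with same-plate vehicle wells in each medium, to separate drug effects from medium effects.
4. Count hits from either, since demanding agreement discards real effects.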